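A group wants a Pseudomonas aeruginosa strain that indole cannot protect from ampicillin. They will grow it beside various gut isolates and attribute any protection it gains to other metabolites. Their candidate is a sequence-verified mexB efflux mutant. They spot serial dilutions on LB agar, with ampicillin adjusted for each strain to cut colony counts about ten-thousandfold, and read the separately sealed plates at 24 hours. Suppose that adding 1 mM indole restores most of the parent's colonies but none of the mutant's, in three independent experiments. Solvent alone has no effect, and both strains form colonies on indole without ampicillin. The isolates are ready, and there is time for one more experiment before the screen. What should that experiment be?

Start with what the screen will ask of this strain. Whenever a neighbour protects it, the group will say that indole was not responsible. That requires the mutant to be unprotected at whatever indole concentration a neighbour supplies, and so far they have tested one concentration.

Several possible objections are already well handled. The mutant is probably more sensitive to ampicillin, but adjusting the dose to give equal killing makes the comparison fair. The solvent control excludes a vehicle effect, separate sealing limits indole vapour passing between plates, and three independent experiments make chance an unlikely explanation.

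Complementing mexB is the customary next step, and it would show whether that gene causes the phenotype. However, the group needs a reliable indicator strain, and one that ignored indole because of a second mutation would serve equally well. Complementation would not change their decision.

Now consider the growth on indole alone. It shows that 1 mM is not lethal by itself, but it does not show that this dose is harmless to cells also struggling with ampicillin. Indole stresses membranes, and an efflux mutant may tolerate that less well. A lower dose could therefore trigger protection through another pump or the chromosomal beta-lactamase, while at 1 mM the added stress cancels the benefit. Alternatively, the mutant might simply need more indole to respond. These are only possibilities, but different isolates at different distances will deliver a wide range of doses, so either could produce false discoveries. Testing beside a single indole producer would sample only part of that range.

I would spend the experiment on an indole dose series, using zero and twofold steps from about 0.03 to 2 mM, with the same strain-matched ampicillin and separately sealed plates. Include the parent as the positive control, and run matching plates without ampicillin to reveal toxicity. If the mutant gains no protection at any tolerated dose, they can proceed. I think it more likely than not that it will pass, and I am fairly confident that this is the most useful gap to close first.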